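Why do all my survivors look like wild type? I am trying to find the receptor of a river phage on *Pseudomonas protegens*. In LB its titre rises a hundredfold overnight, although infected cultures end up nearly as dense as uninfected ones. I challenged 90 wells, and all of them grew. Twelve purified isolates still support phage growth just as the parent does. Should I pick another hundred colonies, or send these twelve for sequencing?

Do neither yet. Your phage multiplies without killing most cells, so rare mutants stay buried among sensitive ones. LB may leave too little receptor exposed.

First find conditions that clear the parent. Start at 10⁵ CFU/mL, with and without phage at an MOI of 1, in LB and in MOPS minimal medium containing 20 mM acetate, calcium and iron. Follow optical density for 24 hours at your usual temperature. Divide infected by uninfected curve area, and choose a medium with a low ratio and visible clearing.

Then stay in that medium, from preculture to final validation, because returning to LB could make even the parent look resistant. Challenge 10⁴–10⁵ exponential cells per well with 10⁸ PFU in 200 µL for 36–48 hours. Streak independent survivors three times, confirm resistance, and sequence them with the parent. Receptor mutants should adsorb poorly, and complementation should restore binding and plaques.

The support for this comes from few phages, and other labs' experience is mixed, so let your own curves decide whether minimal medium helps.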